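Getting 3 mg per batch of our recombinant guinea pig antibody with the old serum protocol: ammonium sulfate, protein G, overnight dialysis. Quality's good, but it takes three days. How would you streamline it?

I'd drop the ammonium sulfate, load the clarified supernatant straight onto the affinity column, and replace dialysis with desalting. That should take half a day to a day. Precipitation helps with the heavy protein load of serum, but adds little for culture supernatant. Keep your protein G for now, since you know it gives good material.

Spin the harvest at about 4,000 g for 20 minutes, filter at 0.22 or 0.45 µm, and check that the pH is around 7. A 1 mL column has ample capacity for 3 mg. Load at about 1 mL/min, then wash with 10 to 15 mL of PBS, or until the A280 reaches baseline. Elute with your usual buffer, typically 0.1 M glycine at pH 2.7, collecting 0.5 mL fractions into roughly 50 µL of 1 M Tris, pH 9. Test that ratio on blank buffer first to confirm it lands near neutral.

Pool the peak in 2.5 mL, apply it to a PD-10 column equilibrated in PBS, and elute with 3.5 mL. That takes about half an hour including equilibration and should leave you around 0.8 mg/mL. If you need it stronger, use a spin desalting column to avoid the dilution, or finish with a 30 kDa concentrator.

Loading becomes the slow step above a few hundred millilitres. In that case, use a 5 mL column at 5 mL/min, or rock the supernatant with loose resin overnight in the cold and collect it in a gravity column. When the resin needs replacing, consider protein A, which generally binds guinea pig IgG more strongly and often elutes at a gentler pH. Check your construct's subclass and try a small sample before switching, since a single subclass can behave differently from mixed serum IgG. If your medium contains FBS, move to serum-free or low-IgG serum, because bovine IgG will copurify.

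On the first run, keep the flow-through and compare yield, a gel and antigen binding with an old batch. If recovery falls, reload the flow-through more slowly. If extra bands appear, add a wash with 0.5 M NaCl.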